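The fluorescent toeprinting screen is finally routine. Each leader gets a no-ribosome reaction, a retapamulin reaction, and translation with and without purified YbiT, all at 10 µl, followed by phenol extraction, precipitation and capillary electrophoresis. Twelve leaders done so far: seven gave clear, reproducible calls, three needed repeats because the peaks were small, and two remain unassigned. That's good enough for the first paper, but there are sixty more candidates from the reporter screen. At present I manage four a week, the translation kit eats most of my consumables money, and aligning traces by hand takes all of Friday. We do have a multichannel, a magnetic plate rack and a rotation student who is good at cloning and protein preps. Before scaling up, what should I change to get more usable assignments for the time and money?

I'd move to 5 µl reactions in plates, replace phenol and precipitation with magnetic beads, and automate the alignment. Validate this on two clear leaders and one weak one, then aim for twelve a week.

For cleanup, start with 1.8 volumes of SPRI beads plus isopropanol to about 30%, since standard conditions lose short cDNAs. Elute in 10 µl of water, as low salt improves capillary injection and may rescue small peaks. Put a size standard in every well, export sized peaks from Peak Scanner or GeneMapper, and script normalisation to total signal, inspecting only ambiguous calls.

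Have the student clone the leaders with a common downstream primer site, so one labelled primer serves all and toeprints fall around 100 to 250 nt. Ask for one large, aliquoted YbiT prep too, plus ATPase-deficient YbiT-EQ2 (both catalytic glutamates changed to glutamine; repress until induction, as it's toxic).

Run only the pair with and without YbiT first, strongest reporter hits first. Repeat those showing a difference with all four conditions. That first pass takes 600 µl of reaction, compared with 2.4 ml now, though keep retapamulin wherever the start is uncertain. Give weak leaders one retry, reinjecting for longer before spending more kit.

Identical traces don't exclude a site, since ribosomes that fall off leave no toeprint. EttA-EQ2 can capture unstable complexes, but YbiT may differ, so pilot your mutant on the two unassigned leaders before parking any negatives. Use 5 µM alongside the usual pair, lowering it if you see only initiation. Accept internal peaks only if mutating the suspected motif removes them.

Homemade OnePot PURE would suit your student's skills, but tuning it can consume a rotation. I'd take it on only if hundreds more reactions will follow these sixty.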